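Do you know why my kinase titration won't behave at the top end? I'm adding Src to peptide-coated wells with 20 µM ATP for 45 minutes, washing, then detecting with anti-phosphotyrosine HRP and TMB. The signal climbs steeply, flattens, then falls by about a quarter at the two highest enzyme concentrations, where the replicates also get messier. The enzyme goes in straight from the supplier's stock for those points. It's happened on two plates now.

My first suspect is the supplier's storage buffer, since the trouble starts where you switch to undiluted stock. Those wells get the most glycerol, salt, detergent and sometimes EDTA, which can inhibit the reaction or lift adsorbed peptide. Viscous stock also pipettes and mixes poorly, which would explain the scatter. Make the dilution series in matching storage buffer, premix each point with reaction buffer, and keep the storage buffer fraction constant, ideally below 5 to 10%.

Next is Src staying bound to the phosphorylated peptide through its SH2 domain and blocking the antibody, assuming your construct includes it. Overdeveloped TMB is also possible, because very strong wells can precipitate and read low and erratically. Look for dark flecks or wells turning green or yellow before the stop, and if you see them, dilute the conjugate or shorten development. ATP depletion or phosphatase contamination of the stock is less likely.

One plate should separate these. Take a Src concentration at the start of the plateau and add as much storage buffer as your top wells receive. If the signal falls, it's the buffer. In other wells, phosphorylate with that same moderate dose, wash, then add the top dose of Src without ATP, alongside a storage buffer control. A Src-specific drop means masking or phosphatase activity. Masking should give retained anti-Src staining and ease with longer washes containing 0.5 M NaCl and 0.1% Tween, while a phosphatase should be blocked by 0.1 to 1 mM activated orthovanadate. Also run the top dose with 200 µM ATP and 10 mM magnesium chloride, which should rescue ATP depletion.

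If you only need a working enzyme concentration, you can simply drop those two points, as the assay has already saturated. Run twofold dilutions across the steep part, choose one giving about a third to half of the maximum, and check that the signal is linear with time. You may find 15 to 20 minutes is plenty.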